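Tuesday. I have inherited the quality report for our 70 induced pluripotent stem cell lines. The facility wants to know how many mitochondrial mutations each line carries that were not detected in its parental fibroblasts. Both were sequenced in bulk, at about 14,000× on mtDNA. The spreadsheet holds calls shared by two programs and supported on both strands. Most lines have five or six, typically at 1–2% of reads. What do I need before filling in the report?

That cluster near 1% bothers me. Systematic errors can survive this depth, both programs, strand checks and parental subtraction, so I may be overcounting. I will start from calls above 5%, pool the lines, and compare that spectrum with those at 1–2%, 2–3% and 3–5%. Surplus T>G or weakened strand bias would leave a bin unresolved, though it might still hold real mutations. I will go lower only if every added bin matches. The 5% default comes from limited tumor evidence, so these plots must show whether it suits our cells.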